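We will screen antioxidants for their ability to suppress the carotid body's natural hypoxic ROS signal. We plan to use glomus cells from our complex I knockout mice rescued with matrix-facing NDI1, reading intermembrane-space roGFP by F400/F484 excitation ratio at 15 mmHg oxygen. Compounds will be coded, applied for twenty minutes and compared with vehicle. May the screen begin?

Internal review: Uneven probe expression is the obvious concern, but your ratio measurement corrects for it. Less obvious is that an engineered substitute is standing in for the process you hope to inhibit. A reconstructed response can look authentic while starting elsewhere, so treatments that block it may not block the original.

In these cells, intermembrane oxidation may come from peroxide diffusing out of the matrix, where NDI1 probably leaks electrons. A matrix antioxidant could score as a hit by removing a signal that ordinary cells never make.

Before screening, look on NDI1's side of the membrane, where it converts the normal hypoxic ROS decrease to an increase. Record matrix roGFP through hypoxia and recovery in rescued and wild-type cells, with no other GFP present, ending with 0.1 mM hydrogen peroxide. If the signs differ as expected, screen in wild-type cells without NDI1, because keeping complex I alongside it does not prevent the reversal.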